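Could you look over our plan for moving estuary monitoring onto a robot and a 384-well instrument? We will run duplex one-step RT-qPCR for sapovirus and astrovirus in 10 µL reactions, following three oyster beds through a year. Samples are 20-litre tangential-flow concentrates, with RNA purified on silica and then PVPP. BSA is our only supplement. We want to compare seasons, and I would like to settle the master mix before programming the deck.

Relying on BSA is customary, but it may scarcely relieve the humic inhibition left after your columns, so runoff could masquerade as a seasonal drop. Supplement the bulk mix, standards included, with T4 gene 32 protein at 25 ng/µL, which is 250 ng per well. It likely helps the reverse transcription step, sometimes by five cycles or more. Findings are limited and inconsistent across laboratories, so first run both target RNAs spiked into extracts and water, with and without it. Adopt it if the delay shrinks, and keep spike checks for every sample.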